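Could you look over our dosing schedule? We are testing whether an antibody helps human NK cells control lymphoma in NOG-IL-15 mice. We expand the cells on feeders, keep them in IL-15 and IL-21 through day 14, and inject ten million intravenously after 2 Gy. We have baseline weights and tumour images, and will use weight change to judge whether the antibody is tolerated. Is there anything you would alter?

Weight loss in the first 48 hours can come from the NK cells themselves when they arrive straight from cytokine culture, and its severity varies by donor. You could wrongly blame your antibody. Wash the cells on day 12 and withhold every cytokine, IL-15 included, until day 14. Engraftment and antibody-dependent activity should be preserved. Also lower irradiation to 0.9 Gy, four days before transfer. Evidence is sparse and other labs' experience is mixed, so first weigh mice daily in an antibody-free pilot of each donor, with irradiation-only controls.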